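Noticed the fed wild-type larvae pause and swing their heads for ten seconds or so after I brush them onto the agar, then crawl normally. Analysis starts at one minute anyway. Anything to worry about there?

No, that's a normal response to being handled. A brush touch and an unfamiliar surface commonly make larvae stop and sweep their heads before setting off. Yours recover in about ten seconds, so starting the analysis at one minute leaves plenty of margin.

Keep using a soft, damp brush, and time the minute from when the last larva lands so that they all get the full settling period.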